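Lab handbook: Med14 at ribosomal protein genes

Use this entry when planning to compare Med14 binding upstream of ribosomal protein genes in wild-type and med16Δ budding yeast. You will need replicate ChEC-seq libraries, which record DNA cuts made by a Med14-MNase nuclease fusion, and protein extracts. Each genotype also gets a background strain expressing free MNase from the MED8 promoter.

1. Compare depth-scaled control signal between genotypes in your scoring windows. Deleting Med16 raises it in this yeast, so fusion/control can understate mutant binding.
2. Blot the fusion, because the deletion alters some fusions' abundance. If it changes, try rapid Med16 depletion and repeat both checks.
3. If neither shifts, keep fusion/control.
4. If only the control shifts, also calculate log2(upstream/gene-end signal) within each library, using 500 bp windows. This needs unbound gene ends with unaltered accessibility.
5. Neither ratio is proven superior, so report gene-set changes that both support.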